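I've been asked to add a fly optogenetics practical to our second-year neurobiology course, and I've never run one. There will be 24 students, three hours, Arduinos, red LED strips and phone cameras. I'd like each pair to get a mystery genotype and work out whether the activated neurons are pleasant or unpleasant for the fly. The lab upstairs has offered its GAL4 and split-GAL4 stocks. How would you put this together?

I'd have each pair run a lit-half versus dark-half choice in a Petri dish, using a few strong drivers crossed to UAS-CsChrimson. Ask upstairs for Gr66a (bitter, avoided), Gr64f or Gr5a (sweet, preferred) and a matching empty driver. That means empty GAL4 for GAL4 lines and empty split-GAL4 for split lines, as their light preferences can differ. Give every pair a coded vial plus a labelled control, crossed and fed the same way, since flies can see red light a little and may be drawn to it.

- Expand stocks six weeks ahead, and cross CsChrimson virgins to driver males about 17 days before class. Set an earlier batch for a rehearsal.
- Feed adults 0.4 mM all-trans-retinal food for three days in darkness. Starve all groups overnight on wet tissue to help the sugar response.
- Allow three groups of 15 flies per genotype per pair, roughly 1,100 in total, preloaded in tubes to avoid anaesthesia.
- Drive 625 nm strips through MOSFETs from a separate supply, under a diffuser, with a divider between halves. Check in rehearsal that Gr66a responds and the dish stays cool.
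- In a dim room, light one half for a minute, rest, then swap sides. Students photograph each period's end and calculate (lit minus dark)/total. They judge pleasant or unpleasant by the difference from their control, which may not score zero.

Budget 45 minutes for introduction and setup, 90 for trials, and 45 for pooling data and revealing genotypes. If the strips prove weak, move them closer or use high-power LEDs. Moonwalker flies, which back up when lit, make a great closing demonstration and raise the question of whether leaving really means disliking.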